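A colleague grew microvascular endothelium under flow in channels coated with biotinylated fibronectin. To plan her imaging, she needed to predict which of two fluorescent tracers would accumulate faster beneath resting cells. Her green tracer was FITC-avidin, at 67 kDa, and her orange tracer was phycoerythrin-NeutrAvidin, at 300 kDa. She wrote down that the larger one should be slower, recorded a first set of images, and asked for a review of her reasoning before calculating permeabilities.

Her prediction is sound. Ranking by size fails when tracers take different routes, as when a panel includes polymer-coated streptavidin quantum dots, which appear to cross cell bodies and can outpace much smaller proteins. Both of her tracers are proteins expected to pass through junctions, where the larger molecule is more hindered. She should keep her ranking and proceed as usual.

1. She should use cell-free channels to confirm that fluorescence is proportional to concentration and that the coating can bind far more tracer than a run delivers. A saturated coating would make permeability look too low.
2. She should perfuse each tracer at about 0.1 µM in 1% albumin and record the luminal intensity, I₀.
3. She should image the substrate every two minutes for about twenty minutes, briefly flushing away free tracer before each image.
4. She should fit captured intensity, I, against time. Capture is cumulative, so the slope gives the flux, and P = (dI/dt)(V/A)/I₀. For a channel of width a and height b, V/A = ab/[2(a+b)]. Both intensities must represent tracer amounts in the same segment. Using centimeters and seconds gives P in cm/s.
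5. She should overlay the deposits on cell outlines and nuclei. Protein deposits are faint at rest, so she should finish with 10 nM platelet-activating factor to reveal the leak sites. Avidin should then trace the cell borders, while the larger conjugate should appear mainly where three cells meet. Both patterns indicate junctional passage.

She can plan on avidin being a few times more permeable than the larger conjugate, although the exact ratio must come from her own cultures. Because the two share a route, she can read their difference in the ordinary way, as a measure of junctional size selectivity.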